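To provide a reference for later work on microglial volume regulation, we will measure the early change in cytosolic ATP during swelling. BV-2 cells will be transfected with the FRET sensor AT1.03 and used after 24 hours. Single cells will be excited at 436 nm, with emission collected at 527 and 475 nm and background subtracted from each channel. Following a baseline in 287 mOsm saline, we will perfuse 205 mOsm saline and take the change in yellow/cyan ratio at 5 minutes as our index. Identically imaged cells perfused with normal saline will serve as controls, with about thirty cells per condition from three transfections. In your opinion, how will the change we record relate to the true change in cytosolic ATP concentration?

The natural reading is that the yellow/cyan ratio follows cytosolic ATP, so a fall relative to controls means a lower concentration.

Could water entry or the illumination lower the ratio on their own? Going from 287 to 205 mOsm could swell the cells by roughly 40% at most, diluting their contents by up to about 30%. However, both fluorophores sit on one molecule, so dilution of the sensor cancels in the background-subtracted ratio. ATP is diluted too, but that is a real fall in concentration, which is what you want to measure. It would mislead only if you interpreted it as ATP release. Preferential bleaching of the yellow acceptor can lower the ratio, but the identically imaged controls share that drift, and subtracting their change accounts for it.

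The straightforward reading therefore holds. The control-corrected change should follow the direction of the true ATP change and provide a sound relative index, with conversion to millimolar values requiring calibration of the sensor's sigmoidal response.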